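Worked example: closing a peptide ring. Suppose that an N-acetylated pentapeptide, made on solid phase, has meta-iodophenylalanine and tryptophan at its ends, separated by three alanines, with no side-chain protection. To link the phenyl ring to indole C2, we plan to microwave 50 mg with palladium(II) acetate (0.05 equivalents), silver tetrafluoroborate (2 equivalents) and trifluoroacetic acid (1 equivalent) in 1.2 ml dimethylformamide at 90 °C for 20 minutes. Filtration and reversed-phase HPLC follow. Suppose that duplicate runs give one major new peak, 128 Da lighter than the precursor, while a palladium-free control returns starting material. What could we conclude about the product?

Your loss of 128 Da corresponds to HI, as expected when the aryl iodide forms a new bond at the expense of a hydrogen. Simple replacement of iodine by hydrogen would lose 126 Da. The palladium-free control shares the silver, acid, solvent and heating, so it shows that the change needs palladium. It cannot tell you which hydrogen was lost, though, because any competing palladium-catalysed closure would also be absent from that control and would repeat in the duplicate.

The isomer worth considering is the one joined through the indole nitrogen, which has exactly the same mass. To mislead you, it would have to be the dominant product. Palladium-catalysed indole N-arylation generally needs a base to deprotonate the nitrogen and a suitable phosphine ligand. You have neither, and you are adding trifluoroacetic acid. Silver-assisted iodide removal in this acidic medium favours C–H arylation, and with C3 already substituted, C2 is the preferred site. The meta linkage and three alanines also give the ends enough reach, so I see no geometric reason for that preference to reverse.

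At roughly 60 mM peptide, I would also consider a cyclic dimer, whose doubly charged ion would sit at the same m/z as the singly charged monomer. Some could form, but a tether of this length should close readily, and a dimer is less likely to be the single major product. The spectrum you already have will settle it, since that dimer ion would show isotope peaks half a unit apart.

You can reasonably conclude that the major product is the intended macrocycle, linking the phenylalanine meta carbon to tryptophan C2. The mass supports ring closure, while the position rests on the selectivity of the chemistry. Routine proton NMR will make the assignment formal, and you should see the indole NH retained near 11 ppm in DMSO-d6 and the H2 signal gone.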